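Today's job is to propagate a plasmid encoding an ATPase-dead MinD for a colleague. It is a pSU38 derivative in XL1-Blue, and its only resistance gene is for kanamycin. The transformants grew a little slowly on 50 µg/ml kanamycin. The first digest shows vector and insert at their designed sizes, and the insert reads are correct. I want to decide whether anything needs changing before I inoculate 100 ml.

The host carries IS10 and the insert may be a burden. In a pSU vector with Tn9-derived cat, that combination would make me start at about 10 µg/ml chloramphenicol, because routine doses can select an IS10 insertion upstream of cat that adds 1.3 kb to the backbone. This plasmid has no cat gene, though, and never meets chloramphenicol, so that selection cannot operate. I have no grounds for weakening the kanamycin. I will inoculate at 50 µg/ml, harvest tomorrow and run my normal confirmatory digest.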